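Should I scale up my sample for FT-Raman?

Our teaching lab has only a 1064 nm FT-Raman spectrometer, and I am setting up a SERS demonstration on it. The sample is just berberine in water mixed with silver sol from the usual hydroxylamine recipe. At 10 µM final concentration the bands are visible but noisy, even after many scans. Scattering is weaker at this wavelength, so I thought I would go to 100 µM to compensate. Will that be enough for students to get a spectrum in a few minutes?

Best answer: Go down to 1 µM instead. Expect severalfold more signal there, whereas 100 µM will leave you on about the same weak plateau.

The berberine dose governs how your sol aggregates, and changing lasers does not change those aggregates. The concentration curve has the same shape at 1064 nm as at 532 or 785 nm, including a complete loss of signal by 0.1 µM, so dilute carefully.

Pipette 100 µL of 20 µM berberine into 1.9 mL of fresh sol, mix, and start scanning immediately. The maximum is only roughly located, so before class compare 0.5, 1, 2, 5 and 10 µM. Keep the scan count and time since mixing constant, and judge by the 1242-1308 cm⁻¹ area.

If you have a UV-visible instrument, look for the mixture with the most intense extinction near 700 nm. Merely finding aggregates will mislead you, since your 10 µM sample contains them too. Nor will a calculated monolayer dose help, as plausible particle counts put it on either side of the peak.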